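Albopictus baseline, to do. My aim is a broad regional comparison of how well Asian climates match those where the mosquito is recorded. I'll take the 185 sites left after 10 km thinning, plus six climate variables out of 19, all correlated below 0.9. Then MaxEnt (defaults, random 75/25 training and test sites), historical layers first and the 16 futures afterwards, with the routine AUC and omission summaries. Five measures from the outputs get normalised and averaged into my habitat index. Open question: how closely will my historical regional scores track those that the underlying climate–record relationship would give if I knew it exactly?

MaxEnt contrasts the climates at recorded sites with those across the background, and fits the most even distribution consistent with the records. Regularisation penalises detail that has little support. A 75/25 split gives me about 139 training sites and 46 test sites, which is a reasonable sample for estimating broad responses to six variables.

Could the fit follow those particular 139 sites so closely that my scores become an accident of the split? That would require a handful of records to control the predictions for whole regions. Default features can put small bumps in the response curves, but the main contrast, between warm, humid places and cold or arid ones, rests on many sites and will appear in almost any random three quarters of them. Thinning has removed near duplicates, and averaging over large regions that span many climates smooths out much of the local error. The remaining correlations may shuffle credit among variables, but they have little effect on predictions within the historical climates used for fitting. The random split may flatter test AUC somewhat, since nearby sites share climates, but AUC isn't what I'm comparing among regions. Overfitting is therefore unlikely to alter a comparison this broad.

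My historical regional scores should track those from the exact climate–record relationship closely, particularly in their order and their large contrasts. I expect a strong climatic match across humid Southeast Asia, southern China and the wetter parts of South Asia, and a weak one across Siberia, the Tibetan Plateau and the interior deserts. Individual cells at the range margins will be less precise, and regions with nearly equal scores may swap places, so I'll describe those as similar.

I'll run the baseline as planned, record AUC and omission, and use the regional scores as the reference for the 16 futures.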